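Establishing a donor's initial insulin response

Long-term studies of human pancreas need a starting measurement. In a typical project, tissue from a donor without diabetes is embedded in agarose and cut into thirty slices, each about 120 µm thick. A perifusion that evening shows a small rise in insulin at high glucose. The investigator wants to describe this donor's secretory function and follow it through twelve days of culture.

Accepting the evening result would probably understate the donor's function and could make twelve days of culture look beneficial. Newly cut slices respond weakly to glucose, most likely because of transient stress, and the usual preincubation and flush do not appear to overcome it. The baseline should be taken after about a day of well-oxygenated recovery.

Begin by coating 35 mm gas-permeable, perfluorocarbon-based dishes with collagen and fibronectin. Oxygen supply matters, since the core of a slice submerged in a transwell may become starved overnight. Prepare BrainPhys containing 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. To restrain self-digestion, include soybean trypsin inhibitor at 100 µg/mL and both aprotinin and chymostatin at 10 µg/mL.

Lay up to three slices in 1 mL per dish. Keep them humidified at 30 °C in atmospheric oxygen for about 24 hours, feeding every 8–12 hours. If they were cut elsewhere, start counting on delivery.

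On the following day, shake them in 37 °C Krebs buffer containing 3 mM glucose for 60–90 minutes. Transfer three or four to each chamber and pump the same warm buffer through for 90 minutes at 100 µL/min. Sampling thus begins around hour 27. Collect every minute through 3 mM glucose, 16.7 mM glucose, a return to low glucose and finally 30 mM KCl.

Express each sample as a multiple of mean basal insulin, and compare areas under these curves within the same donor. Look for a flat baseline and distinct responses to both stimuli, although two phases need not appear. Read the absolute values as well, because leaky tissue gives a low index.

This practice rests on limited evidence. A day is not proven optimal, and rested slices may not match secretion in the body. Assaying neighboring slices with and without the rest shows its effect in your laboratory.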